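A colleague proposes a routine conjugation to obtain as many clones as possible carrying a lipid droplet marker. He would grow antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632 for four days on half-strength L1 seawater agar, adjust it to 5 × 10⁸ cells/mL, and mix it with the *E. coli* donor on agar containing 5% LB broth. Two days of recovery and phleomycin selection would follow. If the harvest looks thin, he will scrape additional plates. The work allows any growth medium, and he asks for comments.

**Review**

The mating, recovery and selection are sound, but the growth plates should also contain 5% LB. Although the diatom can grow without broth, antibiotic-maintained CCMP 632 gives more than twice the harvest after four days with it. Cell for cell, it then gives more than twice the colonies.

His fallback of scraping additional plates addresses only the harvest. A suspension at exactly the right density will still deliver less than half the attainable colonies if it came from plain agar, and nothing in the run would alert him to the loss.

He should pour one medium for growth and mating, consisting of half-strength L1, 1% agar and 5% LB. The diatoms should spend four days on it at 18°C, lit for 14 hours each day, before being counted and mated on fresh plates. The selection agar should remain free of LB.

A different strain or a heavily contaminated stock would need testing on both media first. His culture is neither, so I recommend proceeding with the supplemented growth plates.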